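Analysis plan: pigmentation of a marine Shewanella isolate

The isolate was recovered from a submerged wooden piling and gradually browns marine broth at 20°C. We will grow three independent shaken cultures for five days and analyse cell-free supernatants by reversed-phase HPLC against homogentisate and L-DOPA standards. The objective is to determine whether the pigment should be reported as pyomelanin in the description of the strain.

The primary sample will be drawn from each flask at its earliest visible browning, then cleared, acidified and frozen. We will not rely on the fifth day, because free homogentisate can be almost exhausted well before pigment formation ends. Since this pattern is documented mainly in one Aeromonas strain, we will check it by sampling every 8 h from inoculation until a day after onset, recording supernatant absorbance at 400 nm. Absence of homogentisate from dark broth will not count against pyomelanin, and L-DOPA alone will not be accepted as evidence of another pathway.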